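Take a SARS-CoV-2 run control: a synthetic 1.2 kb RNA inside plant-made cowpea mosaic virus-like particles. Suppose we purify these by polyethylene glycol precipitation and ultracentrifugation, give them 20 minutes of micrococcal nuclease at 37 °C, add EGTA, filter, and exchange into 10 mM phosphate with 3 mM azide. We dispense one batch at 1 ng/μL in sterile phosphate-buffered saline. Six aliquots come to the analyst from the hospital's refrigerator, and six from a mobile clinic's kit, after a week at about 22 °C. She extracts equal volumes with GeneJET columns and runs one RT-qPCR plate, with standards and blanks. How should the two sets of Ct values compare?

The comparison depends on whether a week at 22 °C reduces the number of amplifiable RNA copies. At good PCR efficiency, a delay of one cycle requires losing half the targets, and even half a cycle requires losing about 30%.

The most obvious risk is degradation during warm storage. However, cowpea mosaic virus capsids are robust near neutral pH, tolerate temperatures well above 22 °C and keep RNases away from their contents. Spontaneous backbone cleavage is faster than in a refrigerator, but it remains slow under these conditions. Moreover, the assay reads only a short stretch, typically around 100 bases, so most occasional breaks in a 1.2 kb molecule would go unnoticed. Neither storage history involves freezing and thawing, and filtration and sterile buffer make microbial growth unlikely.

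A second possibility is that residual micrococcal nuclease acts during storage or when extraction opens the particles. This enzyme needs calcium, which EGTA sequesters, and neither the exchange buffer nor ordinary phosphate-buffered saline restores it. Any remaining enzyme is also outside the shell and is denatured during lysis. The earlier digestion actually helps the comparison, because it removes exposed RNA that might otherwise survive in the cold but decay at room temperature. Traces of azide, EGTA and polyethylene glycol are common to both sets and are washed away on the columns.

The two sets should therefore give essentially the same Ct values, with overlapping ranges and means probably within roughly half a cycle, comparable to ordinary extraction and pipetting variation. Provided that the standards behave normally and the blanks are negative, this would show that the control remains fit for use after a week in the mobile clinic's kit at about 22 °C.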